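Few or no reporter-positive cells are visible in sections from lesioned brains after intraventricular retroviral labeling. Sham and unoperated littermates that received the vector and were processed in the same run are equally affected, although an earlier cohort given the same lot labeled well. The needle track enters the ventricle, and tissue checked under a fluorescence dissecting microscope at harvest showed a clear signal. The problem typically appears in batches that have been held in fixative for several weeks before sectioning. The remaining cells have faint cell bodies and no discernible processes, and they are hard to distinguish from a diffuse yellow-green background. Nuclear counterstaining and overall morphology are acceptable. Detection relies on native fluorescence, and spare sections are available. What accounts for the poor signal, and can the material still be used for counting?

Prolonged fixation is the likely cause, as it quenches native fluorescence and raises autofluorescence. The reporter protein usually remains detectable by antibody, so the material is probably countable after staining.

- Test spare sections with an antibody against the reporter (typically 1:500 to 1:1000, overnight at 4°C) and a far-red secondary to avoid the background.
- If staining is weak, add retrieval in citrate, pH 6, at 80°C for 20 to 30 minutes.
- If background persists, pretreat with fresh 0.1% sodium borohydride.

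Count only if processes reappear and control counts approach those in briefly fixed tissue stained alongside. Otherwise, restrict analysis to relative comparisons between groups with matched fixation times. In future, postfix overnight at most, then store in PBS with azide or as sections in cryoprotectant.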